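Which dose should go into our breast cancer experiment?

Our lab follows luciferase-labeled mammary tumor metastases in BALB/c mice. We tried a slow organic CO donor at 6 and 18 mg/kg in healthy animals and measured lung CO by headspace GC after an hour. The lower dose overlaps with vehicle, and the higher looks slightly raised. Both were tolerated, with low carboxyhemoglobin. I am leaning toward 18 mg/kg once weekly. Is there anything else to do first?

Accepted answer: Keep 6 mg/kg in the running, because you have not yet tested whether it works. Lungs contain plenty of endogenous CO, and a useful addition can vanish in the scatter. Low carboxyhemoglobin does not rule out efficacy either.

Your doses make a convenient comparison. Run 6 mg/kg three times weekly alongside 18 mg/kg once weekly, each against its CO-depleted product on the same schedule. Begin with roughly six tumor-bearing mice in each of the four groups and image weekly for three weeks. Splitting may help, but the evidence is thin, so test it concurrently.

Fit log(signal) = a + b×day + c×treatment + d×day×treatment for each regimen and its control, with generalized estimating equations clustered on mouse. Agree beforehand how much slowing matters. A regimen qualifies if it is tolerated, reaches that threshold and has its whole 95% interval for d below zero. If both qualify, take the lower dose, then verify the burden in lung sections.

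Your GC values can go in the report, but they should not pick the winner.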